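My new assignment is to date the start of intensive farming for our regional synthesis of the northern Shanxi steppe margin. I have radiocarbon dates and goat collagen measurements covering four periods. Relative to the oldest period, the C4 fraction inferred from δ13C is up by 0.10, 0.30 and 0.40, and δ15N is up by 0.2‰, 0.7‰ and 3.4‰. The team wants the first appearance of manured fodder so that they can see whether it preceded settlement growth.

Dating the first joint rise could put manuring too early. Goats eating more wild C4 herbs can gain δ15N anyway, since these plants may exceed local C3 herbs by roughly 1–5‰.

Deducting a provisional 2.3‰ times each C4 increase leaves me about 0, 0 and 2.5‰. Only the final period becomes a candidate, and it keeps 1.4‰ even with a 5‰ offset. I'll add sampling and dietary errors before assigning a date.

The offset has mixed support elsewhere, and a zero would reopen the earlier periods, so I'll request measurements of both plant types from unmanured ground nearby.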